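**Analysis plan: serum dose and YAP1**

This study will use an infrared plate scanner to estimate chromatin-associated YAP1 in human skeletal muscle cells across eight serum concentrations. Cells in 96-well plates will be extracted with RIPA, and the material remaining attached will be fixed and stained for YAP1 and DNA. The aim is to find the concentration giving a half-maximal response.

The natural first analysis is to divide YAP1 by DNA and fit a curve. However, RIPA separates YAP1 from the DNA-containing pellet of these cells, and DNA normalization cannot correct that loss. Crosslinking with DSP prevents it in pellet preparations, making this our starting point for plates.

**Preparation.** Intact, rinsed cells will receive 1 mM DSP in PBS for 30 minutes at room temperature. We will quench for 15 minutes with 3 µL of 1 M Tris pH 8.0 per 100 µL, and only then extract. Wells without DSP will test whether retention improves in this format.

**Localization.** Nuclear shifts will be assessed by ordinary fractionation of parallel dishes. Given the mixed results among laboratories, we will verify them by immunofluorescence of unextracted cells.

**Endpoint.** Because crosslinking might immobilize free protein, we will report retained YAP1 per unit DNA, without equating it with binding. Once the controls confirm retention, we will fit the dose response to the crosslinked wells.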